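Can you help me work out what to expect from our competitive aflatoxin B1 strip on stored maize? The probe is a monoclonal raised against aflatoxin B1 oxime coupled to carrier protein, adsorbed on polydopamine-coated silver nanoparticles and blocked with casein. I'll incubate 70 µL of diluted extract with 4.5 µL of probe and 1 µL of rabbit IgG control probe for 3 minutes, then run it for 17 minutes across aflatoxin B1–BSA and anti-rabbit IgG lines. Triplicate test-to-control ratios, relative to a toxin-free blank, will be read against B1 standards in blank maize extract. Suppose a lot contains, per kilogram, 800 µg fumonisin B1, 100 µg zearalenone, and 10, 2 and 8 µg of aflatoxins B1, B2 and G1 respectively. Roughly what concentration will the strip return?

Anything that occupies the antibody weakens the test line and is read as B1. Fumonisin and zearalenone are structurally unrelated, so they should contribute essentially nothing despite their abundance.

Aflatoxins B2 and G1 are another matter. B2 lacks only the terminal furan double bond, while G1 differs in the ring used to attach the oxime to the carrier, where the antibody is likely to discriminate poorly. Together they are as abundant as B1 here, so even partial recognition matters, and standards in blank maize cannot correct for it.

The apparent concentration is approximately 10 µg/kg, plus 2 times the fractional B2 cross-reactivity, plus 8 times that of G1. Assuming roughly 20–80% for each gives 12–18 µg/kg, while equal recognition gives 20. Separate B2 and G1 curves would establish your clone's values, and B1 alone is best measured chromatographically.

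Expect roughly 15 µg/kg in B1 equivalents, overestimating the true 10 µg/kg unless your antibody is unusually selective.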